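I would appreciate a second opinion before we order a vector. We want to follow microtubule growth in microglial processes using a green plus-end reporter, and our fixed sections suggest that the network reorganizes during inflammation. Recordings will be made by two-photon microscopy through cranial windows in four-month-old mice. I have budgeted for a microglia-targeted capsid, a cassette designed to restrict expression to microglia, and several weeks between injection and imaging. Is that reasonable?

Yes, keep that plan. A specialized capsid and a long wait become needless expenses when the target is shake-off microglia from newborn mice, cultured with serum. Those cells can be imaged two days after receiving a single-stranded CBh vector in standard AAV-DJ at 5 × 10^4 genomes each, although experience differs among labs and anyone trying it should test it first.

You are recording in the adult brain, where that culture result does not establish a capsid, dose or schedule. Microglia there are difficult to transduce, and a broadly active promoter would also label neighboring cells.

1. Order the targeted capsid and restricted cassette, and start from dosing established for that vector and route.
2. Inject a small pilot group and allow the planned weeks for expression and surgical recovery.
3. Check that individual comets can be resolved at your imaging depth.
4. Stain for Iba1 and a resident microglial marker such as P2RY12 to assess specificity, and compare morphology with uninjected tissue.

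Proceed to the full cohort once labeling is selective and the baseline looks undisturbed.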